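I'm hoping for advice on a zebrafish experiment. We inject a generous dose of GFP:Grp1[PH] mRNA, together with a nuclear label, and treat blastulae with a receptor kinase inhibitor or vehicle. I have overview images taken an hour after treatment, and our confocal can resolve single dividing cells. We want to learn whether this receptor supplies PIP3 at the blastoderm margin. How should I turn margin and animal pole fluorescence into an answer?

I would measure single cells over time before trusting a regional comparison. In fly embryos, highly expressed Grp1[PH] can keep or broaden its polar pattern after the upstream receptor, Torso, is removed. Binding to other lipids is one untested explanation. Whether fish behave similarly needs checking, but a bright margin alone cannot establish that PIP3 survived treatment.

Collect confocal time series and segment cells and nuclei. Subtract an eroded cell mask from a dilated one to get the rim, and remove the nucleus from the eroded mask to get cytoplasm. Keep rim pixels exceeding 105% of the perinuclear mean, then divide raw mean rim by raw mean cytoplasm. Vary that cutoff, since it inflates weak ratios.

Align cells on their own metaphases and average within each embryo. A decrease can be visible at one mitotic stage and undetectable minutes before, so choose your test time in a separate pilot. Compare fresh embryos at that time by Mann–Whitney test. Finally, process a general membrane marker identically, because a parallel change would point toward geometry.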